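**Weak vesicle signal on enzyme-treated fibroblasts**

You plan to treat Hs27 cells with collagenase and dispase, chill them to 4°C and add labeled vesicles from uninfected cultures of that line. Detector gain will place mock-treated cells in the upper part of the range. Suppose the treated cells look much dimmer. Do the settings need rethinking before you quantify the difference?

No. Extra headroom matters when heparinase removes heparan sulfate from Hs27 cells or their vesicles. That raises cold attachment about 2- to 2.5-fold, although the preparations bind heparin and are partly blocked by it. Labs differ on that result, so heparinase users should check against mock treatment, allowing for a several-fold change either way.

Your enzymes are collagenase and dispase, a treatment that lowers attachment, so an assay built for loss is suitable. Keep the controls bright but unsaturated, use identical settings throughout, and quantify the drop.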